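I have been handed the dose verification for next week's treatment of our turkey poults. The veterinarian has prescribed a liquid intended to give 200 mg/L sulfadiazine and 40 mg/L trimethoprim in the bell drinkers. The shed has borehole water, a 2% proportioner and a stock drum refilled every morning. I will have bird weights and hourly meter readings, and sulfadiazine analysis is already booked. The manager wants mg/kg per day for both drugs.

I could divide the sulfadiazine result by five, but what has to happen in that drum? Stock strength is target divided by pump fraction, so trimethoprim must be at 40/0.02 = 2,000 mg/L and sulfadiazine at 10,000 mg/L. That is well above trimethoprim's solubility in plain water. It could mostly stay behind while the sulfonamide gets through, making my estimate ten or more times too high. I cannot substitute the solubility limit either, since delivery can fall below that.

So my first job is to book trimethoprim analysis too.

I will also stand some stock in borehole water at shed temperature for the full 24 hours. Sediment would warn me, but an even-looking mixture would prove little, whatever solvent the product contains.

I need both drugs measured in the drum and in near, middle and far drinkers, just before each refill and roughly 1, 4, 8 and 12 hours later. I will express each result as a fraction of its target. If both lag at first, I will suspect plain water still in the pipes. If only one keeps lagging, the drum samples should tell me whether it is lost there or further along.

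For each drug, I will multiply drinker mg/L by the L/kg consumed in each interval and add up the day. If I cannot get the second assay, trimethoprim goes down as "not determined", with its nominal dose and a warning of possibly much lower delivery in a footnote. Too little is known across products to borrow a correction.

I will check for deposits daily, flush at the end, and keep sampling for at least three days to catch lingering drug. Poor recovery would mean asking the veterinarian about another formulation, or weaker stock at a higher pump fraction, and then reassaying. Any claim that both drugs helped will need plasma measurements as well.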